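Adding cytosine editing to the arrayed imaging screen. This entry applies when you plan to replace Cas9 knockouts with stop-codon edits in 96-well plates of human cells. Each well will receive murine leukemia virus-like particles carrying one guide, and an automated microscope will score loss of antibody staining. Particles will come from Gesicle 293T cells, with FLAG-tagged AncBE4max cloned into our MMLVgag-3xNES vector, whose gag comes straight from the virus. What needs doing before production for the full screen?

1. Build the fusion with human-codon-optimized Gag, and build the native version as its control. Native Gag limits the supply of this editor even though the vector works well with Cas9. In an imaging screen, the resulting unedited wells are easily mistaken for bad guides or a weak deaminase. One extra construct roughly doubles editor content and improves editing in culture, by severalfold at most.

2. Leave the Gag-Pol helper unchanged. The established benefit comes from recoding the fusion alone.

3. Make independent preparations of both versions beside working Cas9 particles, so that a bad transfection cannot decide the comparison. Seed 5 × 10^6 cells per T75 flask and use 400 ng VSV-G, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.

4. Measure cargo by FLAG ELISA and capsid by p30 ELISA. The microscope cannot tell you how much editor a well received. If p30 is low, correct production before continuing.

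5. Titrate both versions at several sites and compare them below saturation, because a plateau hides differences. Sequence some wells to confirm that staining tracks editing.

6. Add a comparison at matched p30 if you need to tell better particles from more particles. Recoding might improve loading or might simply yield more particles that carry editor.

7. If a target stays weak despite editor content similar to the Cas9 reference, deliver its guide and editor by plasmid or mRNA. Good editing directs attention to cargo release, guide loading, or a need for more editor or longer exposure. Poor editing with confirmed expression directs it to the guide, deaminase or repair.

8. Replace the guide or enzyme wherever the window or sequence preference is unsuitable, since recoding does not alter the protein.

9. Once the pilot wells give enough editing to score reliably, produce the full array with the recoded fusion.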